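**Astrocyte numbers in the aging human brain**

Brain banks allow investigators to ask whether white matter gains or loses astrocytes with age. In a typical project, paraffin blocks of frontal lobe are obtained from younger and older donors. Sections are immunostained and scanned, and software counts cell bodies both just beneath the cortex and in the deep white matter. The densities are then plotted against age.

Such a count reflects both how many astrocytes exist and what proportion take the stain. S100B produces easily recognized cell bodies, but the proportion it labels can change over short distances. In the mouse corpus callosum it marks nearly all GFAP-positive cells at the demyelinating midline, yet sometimes only about two thirds laterally. This pattern is not widely established, and human tissue must be assessed in its own right.

Begin by labeling spare sections from each age group for GFAP, S100B, SOX10 and DAPI. At each depth, tally nucleated cells that lack the oligodendroglial marker SOX10, and calculate:

Coverage = cells positive for the candidate marker / cells positive for GFAP, S100B or both

A suitable marker has high coverage that changes little with age at that depth. Otherwise, fading expression could be read as cell loss. Convenience of segmentation should decide only between markers that pass this test.

The ratio is a ceiling, because astrocytes with neither protein never enter it. Describe results as marker-positive astrocytes, and corroborate any age trend with an independent marker such as ALDH1L1.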